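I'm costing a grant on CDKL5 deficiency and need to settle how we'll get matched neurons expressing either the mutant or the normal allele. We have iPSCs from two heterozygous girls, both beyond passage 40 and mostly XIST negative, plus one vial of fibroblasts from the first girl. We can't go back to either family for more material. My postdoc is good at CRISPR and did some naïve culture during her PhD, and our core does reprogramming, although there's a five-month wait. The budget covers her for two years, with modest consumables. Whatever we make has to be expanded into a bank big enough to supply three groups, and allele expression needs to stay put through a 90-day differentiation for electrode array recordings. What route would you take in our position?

I'd reprogram the fibroblasts and pick clones with opposite active X chromosomes. Your existing lines are probably eroded. Naïve resetting and capacitation can restore inactivation, but it may not be random, and most imprints are lost. If you try that for the second girl, expand in E8, since XAF medium may speed renewed erosion, and track XIST.

Book the core now. Meanwhile, expand and refreeze the fibroblasts, and check that both alleles are expressed, since strong skewing means screening more clones. Budget for screening about 24, keeping three per allele, with banks ready around month 12.

Fresh clones can erode too, so bank by passage 10 to 15 and limit recipients to five more. Check karyotype, XIST and allele-specific CDKL5 expression at banking, then repeat the allele assay at day 90.

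During the wait, have your postdoc knock the mutation into a well-characterized male line. That pair loses the patient background but cannot switch alleles, making it your fallback.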